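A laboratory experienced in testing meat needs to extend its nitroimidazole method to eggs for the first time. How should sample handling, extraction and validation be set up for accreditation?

Keep your LC-MS/MS conditions, adapt the preparation and validate egg as a new matrix, including hydroxymetronidazole, HMMNI and hydroxyipronidazole.

- Homogenise yolk and white together on receipt, and freeze single-use aliquots at −20 °C, protected from light. Weeks of refrigeration can destroy much of the metronidazole and hydroxymetronidazole, which internal standards cannot correct.
- Add matched deuterated standards to 2 g, extract with 10 mL acetonitrile, salt out and defat with hexane. Evaporate at 40 °C, avoiding prolonged drying. Add cation-exchange SPE if suppression persists.
- Following Regulation 2021/808 or your local equivalent, test 20 different blanks and three spike levels, with six replicates on three days, starting at or below 1 µg/kg. Establish trueness, precision, identification, CCα, matrix effects, ruggedness, stability and uncertainty. Check each analyte's stability over your longest storage time, ideally in eggs from dosed hens.

Ask your accreditation body early whether flexible scope covers eggs, and book a proficiency test now, as rounds are infrequent.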